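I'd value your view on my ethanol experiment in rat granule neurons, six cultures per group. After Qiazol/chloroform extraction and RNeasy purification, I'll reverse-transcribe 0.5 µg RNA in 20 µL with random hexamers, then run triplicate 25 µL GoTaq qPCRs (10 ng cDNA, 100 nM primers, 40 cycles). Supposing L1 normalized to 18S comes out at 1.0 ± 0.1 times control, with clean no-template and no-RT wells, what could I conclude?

My first thought is whether 18S could hide a change. It is so abundant that 10 ng of cDNA may cross threshold around cycle 10 or earlier, where automatic baseline settings can misbehave. That would matter if it flattened real differences in input, but with equal RNA going into each reaction there is little difference to flatten. Random hexamers suit 18S, and 100 nM primers should limit the plateau much more than the threshold cycle. A glance at the curves would settle it.

I also wonder whether ethanol could lower L1 and 18S together. Since ribosomal RNA makes up most of the input, 18S per microgram should barely move. Hiding a substantial change per cell would require a matching change in ribosome content, and nothing here suggests that coincidence. The clean controls also make contamination and genomic DNA unlikely explanations.

I would conclude that ethanol, at this dose and duration, produced no detectable change in steady-state L1 mRNA relative to 18S. If ±0.1 is the standard error of the ratio, the 95% interval is roughly 0.8 to 1.2, which argues against large effects while allowing small ones. L1 protein, trafficking and adhesive function remain open questions.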